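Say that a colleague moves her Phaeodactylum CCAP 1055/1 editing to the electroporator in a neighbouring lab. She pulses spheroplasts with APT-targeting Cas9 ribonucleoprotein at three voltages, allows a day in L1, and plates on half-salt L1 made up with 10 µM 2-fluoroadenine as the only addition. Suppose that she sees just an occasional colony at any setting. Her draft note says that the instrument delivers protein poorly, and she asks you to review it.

These plates cannot support that verdict, because they lack adenine. When APT knockouts are selected a day after electroporation, 2-fluoroadenine alone loses nearly all the colonies, so even good delivery can look like failure. Omitting adenine is understandable, as it inhibits wild-type cells and the knockouts lack its salvage enzyme, yet adding it greatly increases the yield. She should repeat the voltage series on plates with 5 µg/ml adenine and the same 10 µM drug, include a guide-free control, and judge the instrument by the edited colonies she recovers then.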